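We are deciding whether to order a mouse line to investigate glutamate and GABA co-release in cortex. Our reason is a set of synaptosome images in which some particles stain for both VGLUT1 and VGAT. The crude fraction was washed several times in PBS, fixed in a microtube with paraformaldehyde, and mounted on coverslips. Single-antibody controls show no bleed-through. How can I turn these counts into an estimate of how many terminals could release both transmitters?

Hold off on both the estimate and the order. VGLUT1 and VGAT mostly occupy different terminals, so particles bearing both are a standard warning of aggregation. Your protocol encourages it twice. Formaldehyde itself clumps synaptosomes in a tube, and shortening, cooling or quenching the fixation does not prevent that. Pelleting in PBS also joins unfixed particles, potentially affecting something like a tenth of events or more.

Repeat the preparation quickly, with as few spins as possible. Pass the PBS suspension once through a 27-gauge needle, add the crosslinker EGS to 2–2.5 mM from fresh DMSO stock, and stop it after 10 minutes with 50 mM glycine for half an hour in the cold. Plate sparsely on aminosilane-coated glass for an hour. Its positive charge captures the negative particles without centrifuging or chemical coupling.

Support for EGS is qualitative, and it does not guarantee single particles. Because your markers are the very thing in question, use an independent control: label two aliquots with different dyes, pool them, and process them together. Matching-color aggregates go unseen, so this underestimates aggregation. Pursue co-release only if transporter overlap clearly exceeds what aggregates could explain.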